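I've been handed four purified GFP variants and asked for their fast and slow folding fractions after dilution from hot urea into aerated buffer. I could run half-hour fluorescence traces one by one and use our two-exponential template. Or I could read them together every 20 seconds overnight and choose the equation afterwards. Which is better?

The template dictates the number of components, so anything extra gets blended into them. Memory researchers hit this when they fit a set number of points toward which remembered locations drift: separate regions collapse into one misplaced point. In my short traces, a late rise would blend into slow folding, making it seem slower and distorting both fractions.

GFP can have such a rise without deliberate reduction, about 10–20% of recovery near 0.02 min⁻¹, probably from immature protein maturing. I'll therefore run overnight, with undenatured bleaching controls, and test a free third exponential. Each variant also gets an aliquot denatured with 5 mM dithionite and diluted without it. Wherever its reoxidation rate matches the third rate, that phase stays out of my folding fractions.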